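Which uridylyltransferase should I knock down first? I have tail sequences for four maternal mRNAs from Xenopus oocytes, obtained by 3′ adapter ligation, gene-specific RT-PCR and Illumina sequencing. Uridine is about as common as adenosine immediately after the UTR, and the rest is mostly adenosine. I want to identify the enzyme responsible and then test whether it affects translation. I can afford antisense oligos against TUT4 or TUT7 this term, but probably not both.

Your only evidence for that uridine comes from ligation-PCR amplicons, and it sits just where they may greatly overstate it. Other preparations can find very little at the same position, so you could spend the term chasing an enzyme for a technical signal.

Spend the money first on ribodepleted RNA-seq from oocytes of the same stage, or find suitable existing data. Retrieve reads crossing each UTR-tail junction, including soft-clipped bases, and exclude genome-encoded bases from the tail. For each mRNA, divide reads with uridine first by all reads reaching that position. A few dozen can distinguish your near-half from a few percent. Compare the presence, frequency and placement of non-A bases between methods, giving counts. Retrimming your reads or cloning the same PCR products cannot rule out preparation bias.

The discrepancy has been examined in few transcripts, and real junction uridine does occur. If yours replicates and single reads show uridine followed by adenosine, a knockdown is worth designing. Otherwise, report a possibly technical amplicon finding and hold the order.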